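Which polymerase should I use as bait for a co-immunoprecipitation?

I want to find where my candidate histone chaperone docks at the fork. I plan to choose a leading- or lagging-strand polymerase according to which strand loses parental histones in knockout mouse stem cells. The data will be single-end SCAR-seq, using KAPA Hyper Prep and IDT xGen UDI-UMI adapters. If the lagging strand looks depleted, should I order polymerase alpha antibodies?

Check orientation before ordering. That preparation appears to yield reads complementary to the nascent strand, which could send you after the wrong side of the fork.

Take H4K20me2 from MCM2-2A mouse embryonic stem cells through the same preparation and pipeline. Compute uncorrected (F − R)/(F + R) from forward and reverse mapped reads. This leading-biased control should dip left of initiation zones and rise to their right. If it does the opposite, first try a single multiplication by −1 for control and knockout alike. Choose your bait after the control reads as leading.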